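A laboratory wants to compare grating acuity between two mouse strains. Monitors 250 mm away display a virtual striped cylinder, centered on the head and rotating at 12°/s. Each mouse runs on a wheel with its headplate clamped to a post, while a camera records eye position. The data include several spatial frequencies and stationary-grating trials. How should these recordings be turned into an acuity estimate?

A narrow stripe pair of width w at distance D subtends about w/D radians, so its spatial frequency is proportional to D/w. Displacing the head by d therefore changes that frequency by a fraction of up to roughly d/D.

Rigs for freely moving mice cancel this error by moving the cylinder with the head. Each correction expands some stripes, however, and a fast one can startle the animal into moving again. That feedback is the reason to slow recentering in those rigs.

Here the headplate is clamped. Thus d is effectively zero, the center is constant, and the loop cannot form. Averaging a constant position would simply return that position, so set the center once and analyze as usual.

The eyes follow resolvable stripes in slow movements interrupted by quick resets. Remove the resets, calculate slow-phase velocity, and subtract the drift measured with stationary gratings. Divide by 12°/s to obtain gain. Because gain declines as stripes become too fine, fit a logistic to the falling side of gain against spatial frequency. Take each animal's half-maximum frequency as its acuity and compare the strains.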